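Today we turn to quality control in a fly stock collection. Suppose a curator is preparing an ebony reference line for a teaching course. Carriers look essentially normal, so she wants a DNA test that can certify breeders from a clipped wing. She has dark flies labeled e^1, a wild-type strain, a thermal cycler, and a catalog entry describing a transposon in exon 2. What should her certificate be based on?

Notice that nobody has shown the transposon to be at that position in her flies. With e^1, this matters, because PCR across the site can give an ordinary wild-type-sized band even from homozygotes. She could certify carriers as mutation-free, or discard a perfectly good dark stock. A third primer inside the transposon would not make that misleading band disappear.

Not every lab sees the same thing, so begin as she should, by amplifying from the dark flies and the wild type side by side. If the sizes match, this test cannot certify anything.

For a reference line, choose e^11. About 500 bp are deleted, and you can see that difference in agarose. Scan the gene with overlapping amplicons, sequence the one that shrinks, and set your primers outside the missing stretch. An 800 bp product then becomes roughly 300 bp. Demand both bands from a known carrier's wing, because small products tend to win.

Should the certificate also require low mRNA? No, because e^11 can have elevated transcript with no detectable Ebony protein. Use a western blot.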